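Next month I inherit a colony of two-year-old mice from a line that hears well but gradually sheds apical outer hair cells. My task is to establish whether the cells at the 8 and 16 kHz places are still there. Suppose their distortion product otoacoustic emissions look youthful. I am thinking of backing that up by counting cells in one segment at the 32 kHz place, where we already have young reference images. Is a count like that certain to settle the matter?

The 32 kHz place lies toward the base, while this line loses cells from the apex. So no, a full count there would settle nothing about my places. Nor can I fall back on the emissions, which in mice like these can look youthful with half or more of the local outer hair cells missing.

Counting does measure survival, but only where I look. I'll stain the recorded ears, count 100 μm stretches at 1.0 and 2.0 mm from the apex, and express each as a percentage of the matching mean in two-month-olds of this line.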